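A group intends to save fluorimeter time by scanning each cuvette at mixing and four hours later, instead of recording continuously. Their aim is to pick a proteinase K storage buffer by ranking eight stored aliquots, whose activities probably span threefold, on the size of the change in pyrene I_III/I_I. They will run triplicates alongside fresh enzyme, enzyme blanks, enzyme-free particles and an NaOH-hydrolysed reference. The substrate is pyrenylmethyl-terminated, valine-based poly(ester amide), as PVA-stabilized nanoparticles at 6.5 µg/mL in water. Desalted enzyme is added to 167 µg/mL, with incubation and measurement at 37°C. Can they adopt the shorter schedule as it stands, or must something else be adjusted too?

Enzyme at 167 µg/mL against polymer at 6.5 µg/mL is roughly a 26-fold excess by mass. Proteinase K is a robust, broadly specific enzyme, and nanoparticles expose a large surface to it. What will be left to distinguish the aliquots after four hours at 37°C?

A continuous trace separates fast enzyme from slow even when both eventually finish. Two scans do so only if the second falls while the signal still depends on activity. With just a threefold spread, the weakest aliquot needs about three times as long as the strongest, assuming proportional rates. If the strongest finishes within an hour, all eight will give essentially the same change, and the ranking will be noise.

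Might this polymer be slow enough? Valine residues and the PVA coating could both retard attack, so four hours may be suitable, but no stated fact establishes that. The enzyme excess also raises a related risk: if the particle surface is saturated, rates may respond only weakly to the amount of active enzyme, and reading earlier would not by itself solve the problem.

Do the controls cover this? Enzyme blanks account for protein fluorescence, enzyme-free particles reveal spontaneous change, and desalting limits direct effects of the storage buffers. The NaOH reference indicates complete hydrolysis, but an enzymatic plateau could lie short of it, so falling below that reference would not prove the reaction was still running. Triplicates would merely measure a shared plateau precisely.

I would not adopt the four-hour reading as it stands. First, follow fresh enzyme over time at the planned concentration and at one third of it, mimicking the expected activity range. If the two remain well separated and are still changing at four hours, keep the schedule. If they separate early and then converge, move the second scan to where the faster reaction is about halfway complete. If they overlap throughout, or finish too quickly to time reliably, lower the enzyme concentration until the pair separates. Then use that concentration and interval for all eight aliquots.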